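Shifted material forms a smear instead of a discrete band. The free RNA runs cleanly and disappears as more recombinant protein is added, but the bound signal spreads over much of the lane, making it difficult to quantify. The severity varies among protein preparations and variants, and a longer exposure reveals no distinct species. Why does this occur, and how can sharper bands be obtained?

The complex is most likely dissociating during electrophoresis, with weaker variants smearing more. Use a prerun 5 to 6% gel at 4 °C in 0.25 to 0.5× TBE, load small volumes and keep the run short. Adding 5% glycerol to the gel or switching to Tris-glycine often helps.

Dissociation trails down toward the free RNA. A smear that climbs with increasing protein suggests nonspecific binding, so titrate in tRNA or heparin. Signal near the wells, or differences between preparations of one variant, suggests aggregation. Spin the protein, add 0.01% NP-40 and gel filter if necessary. An A260/A280 above about 0.7 suggests copurified nucleic acid, which a high-salt wash or heparin column removes.

Meanwhile, free RNA depletion gives an apparent Kd from existing gels. A binding-domain mutant that consistently runs above wild type may be multimerizing, so before comparing their affinities, check by gel filtration whether its complex grows with protein concentration. If smearing persists, use fluorescence anisotropy or filter binding.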